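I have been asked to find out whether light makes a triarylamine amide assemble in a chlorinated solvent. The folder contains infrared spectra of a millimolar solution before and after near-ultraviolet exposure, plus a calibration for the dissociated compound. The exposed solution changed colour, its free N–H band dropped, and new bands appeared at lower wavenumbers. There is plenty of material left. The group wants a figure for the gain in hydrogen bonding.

Most people would start by converting the lost N–H area straight into bonds. But light oxidises these compounds in such solvents, and radical cations deplete that band too. They apparently form mixed-valence aggregates with neutral molecules, so a few percent of radicals could add tens of points to apparent bonding. Subtracting the radical percentage won't rescue my figure, even if EPR shows localised radicals.

First, I'll repeat the run, measuring just before exposure and keeping a dark control of identical age and thermal history, since these solutions can assemble unaided.

For every spectrum I'll calculate α = 1 − A/(cℓε). A is the free N–H area near 3433 cm⁻¹, c the total molecular concentration, ℓ the path length, and ε the integrated molar absorptivity of dissociated neutral molecules.

Next I need an irradiation time series. Ordinary stacks absorb near 3290 and 1655 cm⁻¹, whereas oxidised species give a very broad band near 3200 and a sharp one near 1566 cm⁻¹. I mustn't count that broad band as bonded N–H.

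Then I'll overlay normalised time courses for 1566 cm⁻¹, absorption near 820 nm, and radical content from EPR against TEMPO. If N–H loss follows them, oxidation may explain it.

My report will give X% bonding before exposure and at most Y% afterwards, a gain of at most Y − X points, with R% radicals. That alone establishes no increase.

To claim assembly, I'll need the 3290 and 1655 cm⁻¹ bands to outgrow the control, with agreement from small-angle scattering done before the radicals decay. Disappearing NMR peaks won't do, because exchange with radicals also erases them.

The evidence behind these assignments is narrow and mostly kinetic, and scattering can miss small aggregates, so some real gain remains possible. I'll use my time series to check the band positions and the effect's size for this compound.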